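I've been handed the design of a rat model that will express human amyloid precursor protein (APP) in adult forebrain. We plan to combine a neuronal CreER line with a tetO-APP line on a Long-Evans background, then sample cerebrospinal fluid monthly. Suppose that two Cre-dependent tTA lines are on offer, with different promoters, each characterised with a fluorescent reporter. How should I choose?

Both candidates come with credentials from a stand-in. A reporter shows that one particular chain of components works. Change the partners and any link may fail, taking the whole output with it.

Our chain would end in APP, so by buying the brighter line I could spend a year sampling rats that make no human protein. I can only suspect this in rats, but mice give me grounds. There, ztTA has the stronger promoter and better reporter performance, yet can leave cortical tetO-APP undetectable with neuronal CreER, while ROSA-LNL-tTA gives two to three times endogenous APP. The reason is unknown, so I can't turn that into a preference for weaker promoters.

In mice I would start with ROSA-LNL-tTA. In rats I'll treat zero as possible for either line and make both complete crosses, with about four animals per group, including uninduced triples and nontransgenic littermates. About two weeks after tamoxifen, I'll look for human APP with 6E10 against a positive lysate and quantify total APP with Y188. I'll expand whichever cross delivers enough protein.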